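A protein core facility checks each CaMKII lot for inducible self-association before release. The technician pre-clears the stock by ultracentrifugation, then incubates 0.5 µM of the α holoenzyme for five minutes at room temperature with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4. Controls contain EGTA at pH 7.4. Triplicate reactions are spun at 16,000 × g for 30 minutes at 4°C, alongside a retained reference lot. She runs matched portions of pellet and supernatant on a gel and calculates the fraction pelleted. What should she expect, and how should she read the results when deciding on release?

Competent α holoenzyme should move substantially into the pellet under these conditions, while remaining mostly in the supernatant with EGTA at pH 7.4. Calcium-bound calmodulin frees the regulatory segment, and nucleotide and mild acidity favour contacts between holoenzymes. ADP supplies that nucleotide without supporting the autophosphorylation that could oppose association. The exact fraction pelleted depends on salt, timing and handling, so the reference lot is a better guide than any absolute figure.

For a good lot to register, its clusters must form within five minutes, survive the cold spin and sediment at 16,000 × g. Some loss during cooling is conceivable, but the inducing ingredients remain present, and the reference goes through the same steps. Inactive calmodulin or a mispitched buffer would likewise affect both lots and be recognisable as a failed run. Individual holoenzymes are far too small to pellet appreciably at this force, while pre-clearing and the EGTA control deal with existing aggregates. Comparing pellet with supernatant also makes the result fairly tolerant of small loading differences between reactions.

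The control differs in both calcium and pH, so it cannot establish which trigger caused the pelleting. In principle, damaged protein could precipitate from acidity alone. However, it would have to survive pre-clearing, stay soluble at pH 7.4 and then happen to match the reference, which seems a small risk for routine lots of a known protein. Separating the triggers would matter in a mechanistic study, but the release claim is only that the combined conditions induce association.

The assay should be run unchanged. A lot can be released when its control stays largely soluble and its induced increase in fraction pelleted agrees with the reference within the facility's normal variation. High control pelleting or a response clearly unlike the reference warrants holding the lot, whereas failure of the reference itself calls for repeating the run before any judgement is made.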